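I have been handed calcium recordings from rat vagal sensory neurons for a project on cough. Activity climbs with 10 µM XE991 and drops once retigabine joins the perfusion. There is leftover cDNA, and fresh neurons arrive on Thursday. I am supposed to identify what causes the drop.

My first thought is another target, but that assumes XE991 removed the Kv7 current. If these neurons rely on Kv7.5-containing channels, about half could remain, and retigabine could drive it above baseline. With Kv7.4, I would expect hardly any recovery.

I will quantify the Kcnq transcripts first. On Thursday, I will clamp neurons through vehicle, blocker, and blocker plus opener, checking how much current survives and how much returns. Other groups' results conflict, so I cannot assume rescue here. I will look elsewhere if the drop persists once I have measured almost complete block.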